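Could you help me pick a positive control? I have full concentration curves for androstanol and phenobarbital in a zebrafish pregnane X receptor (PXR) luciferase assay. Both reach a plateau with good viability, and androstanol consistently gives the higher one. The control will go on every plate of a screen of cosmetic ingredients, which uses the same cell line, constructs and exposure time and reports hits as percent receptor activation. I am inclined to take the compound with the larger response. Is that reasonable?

Yes, use androstanol. Reporter maxima become unreliable when they are used to predict enzyme induction in primary zebrafish hepatocytes. There, millimolar phenobarbital can outdo androstanol, possibly because liver cells clear the steroid. Your screen, however, measures receptor activation in the very system that produced your curves, so the ranking applies directly.

Choose an androstanol concentration on the plateau that stays dissolved and leaves the cells healthy. Put replicate control wells and matched vehicle wells on every plate, and normalize the luciferase signal as you did for the original curves. For each ingredient, calculate percent activation = 100 × (sample − vehicle)/(androstanol − vehicle), using the control means from that plate.

Track the separation between control and vehicle wells over the course of the screen, and repeat any plate that fails your usual acceptance limits. Confirm hits with full concentration curves and a viability check. You can then rank them by their fitted plateaus and report that order as efficacy in the reporter. This choice of control needs no hepatocyte experiment.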